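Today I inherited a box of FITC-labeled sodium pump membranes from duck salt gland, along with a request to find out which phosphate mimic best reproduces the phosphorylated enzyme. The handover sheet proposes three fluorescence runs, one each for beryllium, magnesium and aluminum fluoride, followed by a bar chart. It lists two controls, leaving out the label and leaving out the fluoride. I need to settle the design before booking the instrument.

I should first ask what could change the brightness without moving the protein. Aluminum fluoride is the worry, because it can quench FITC strongly in an apparently nonspecific way. With real signals likely to be only several percent, it could produce my biggest bar and mean nothing. Would the listed controls tell me? Without label there is nothing to quench, and without fluoride the complex never forms. Both would pass. I will take aluminum off the chart and propose radiolabeled ouabain binding for that state.

The sheet also lacks real E2P, so I have nothing to match the mimics against. That becomes my first cuvette.

Each run will start with about 7 µg/mL membranes stirred at 37 °C in potassium-free buffer, pH 7.0, containing 1 mM MgCl₂. I will excite at 495 nm and collect at 515 nm. Once baselines settle, the reference gets 5 mM MgCl₂ plus 5 mM phosphate, the second cuvette gets 1 mM BeSO₄ plus 4 mM NaF, and the third gets 5 mM MgCl₂ plus 10 mM NaF. The last may be slow, so I must wait at least seven half-times.

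My bars will show 100 × (plateau − baseline)/baseline, adjusted for dilution and drift. The better mimic should share the reference's sign and approximate height, although that says nothing about the ion gate.

To tie the signals to binding, I want half-times within about twofold of those for inhibition or phosphorylation. The label blocks ATP binding, so I need p-nitrophenyl phosphate for activity assays.

My expectations all come from the gastric pump, where direct reaction with the dye is only suspected. I will therefore put each complete mixture on free dye and denatured labeled duck membranes, checking pH since fluorescein fades in acid. Aluminum returns only if a fully inhibiting dose leaves both unchanged. Subtraction will not rescue it, because bound dye may respond differently from free dye.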